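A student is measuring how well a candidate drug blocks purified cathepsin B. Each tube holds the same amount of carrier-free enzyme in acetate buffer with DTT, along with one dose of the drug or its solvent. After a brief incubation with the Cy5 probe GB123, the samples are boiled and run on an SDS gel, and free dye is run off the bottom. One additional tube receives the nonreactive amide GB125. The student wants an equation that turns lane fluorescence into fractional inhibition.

Background-corrected lane fluorescence is F = C + A, where C comes from labeled cathepsin and A from labeled albumin. Relative to the solvent control, marked 0, the fractional loss is (C₀ − C)/(C₀ + A), which understates inhibition whenever A is appreciable. That happens with serum-grown cells, because non-quenched Cy5 probes label albumin without their warhead, giving a 66 kDa band that survives SDS-PAGE even in the amide lane. These tubes contain only carrier-free enzyme, so A = 0. The amide lane should be blank, and the ordinary formula holds: inhibition = 1 − F/F₀.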